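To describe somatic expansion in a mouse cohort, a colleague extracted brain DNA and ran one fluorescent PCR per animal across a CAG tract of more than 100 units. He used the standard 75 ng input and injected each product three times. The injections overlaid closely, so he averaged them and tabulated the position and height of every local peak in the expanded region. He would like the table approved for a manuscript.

The table is not ready, because matching injections establish only that electrophoresis is repeatable. Fresh PCRs from the same DNA can give different local peaks. Although roughly 10,000 genomes went in, far fewer may have founded the product, and every injection inherits that same draw.

The direct evidence is narrow and the cause uncertain, but he can measure the effect by running about eight PCRs on a few representative extracts. He then needs at least three to five independent PCRs for every mouse, since replication in one animal cannot confirm another's peaks. For a pilot standard deviation s and target standard error d, he should increase the number to (s/d)² when necessary.

Each trace should be normalized by area and fitted with Gaussians covering about 98% of it. After matching components within a small fraction of their spacing, he should report how many reactions contained each one, plus the mean and standard deviation of its position, height and area. Peaks that are erratic or lost on averaging need flagging. If most are, the manuscript should show averaged distributions and expanded fractions.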